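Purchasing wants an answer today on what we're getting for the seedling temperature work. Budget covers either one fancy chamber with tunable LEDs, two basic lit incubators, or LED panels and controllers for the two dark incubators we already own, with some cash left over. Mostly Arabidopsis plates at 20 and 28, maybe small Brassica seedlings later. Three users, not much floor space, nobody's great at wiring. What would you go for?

I'd buy the two basic lit incubators, provided they fit, ideally as a stackable pair or in place of the dark ones. Your experiment needs 20 and 28 °C running side by side under matched light. One fancy chamber forces you to run the temperatures one after the other and leaves three people queuing for it. The retrofit is cheapest, but it makes you responsible for cables, condensation and lamp heat.

Order two of the same model, with active cooling, since heat-only units won't hold 20 °C with the lights on. Ask for dimmable white LEDs covering about 10 to at least 150 µmol/m²/s at shelf level, a programmable photoperiod, and about ±0.5 °C stability with the lights running. The low end matters because, in long days or continuous light, Arabidopsis warmed from germination can respond strongly at 10 but barely at 100. Brighter light suits short days or plates grown cool for four days first, so pilot your schedule under the new lamps. Removable shelves and around 30 cm of headroom will cover small Brassica seedlings. Before signing, check the door swing, ventilation clearance and sockets, and have the quote state that stacking is supported.

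If there's no room for them and the dark incubators have to stay, go for the retrofit, as long as both can cool and have cable ports. Choose identical plug-in, humidity-rated panels with the drivers outside, and spend the spare cash on having them fitted. The tunable chamber only wins if changing light quality, such as red to far-red ratio, is about to become a main project and you can borrow a matching second temperature.

Whichever you get, add two temperature loggers to the order, and buy or borrow a PAR meter. Match the light at plate position and check the temperature inside a dummy plate, because lit plates can run warmer than the display. Swap which unit is warm between repeats so that a cabinet difference can't pass for a temperature effect.

For purchasing today, you can write: "Two identical, stackable, refrigerated plant incubators with dimmable white LEDs (about 10 to at least 150 µmol/m²/s at shelf level) and day/night programming, including stacking kit, delivery and installation."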